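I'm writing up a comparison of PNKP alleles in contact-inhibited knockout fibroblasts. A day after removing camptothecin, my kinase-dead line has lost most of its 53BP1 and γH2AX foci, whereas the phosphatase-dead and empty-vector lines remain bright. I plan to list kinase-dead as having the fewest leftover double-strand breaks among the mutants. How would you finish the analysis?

Your best-looking mutant is a disabled enzyme whose only evidence of repair is a lost signal. Both markers belong to one pathway and can vanish from unrepaired breaks in one genotype alone, reversing the order.

Measure breakage directly with neutral comets in every line, including wild type and particularly kinase-dead. Use the dose you used for staining, and sample at washout and a day later in three or more independent runs. Order the alleles by final tail moment above vehicle. If kinase-dead keeps its tails, report breaks that foci missed.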